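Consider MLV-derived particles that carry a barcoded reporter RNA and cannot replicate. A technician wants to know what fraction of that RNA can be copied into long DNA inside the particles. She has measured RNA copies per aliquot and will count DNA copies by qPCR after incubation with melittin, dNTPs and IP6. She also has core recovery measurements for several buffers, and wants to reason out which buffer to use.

Each long DNA counted requires both a surviving core and sustained synthesis. Roughly, then, yield = input cores × fraction surviving × fraction of survivors finishing.

Recovery reports only survival. In permeabilized MLV, finishing also depends on millimolar ribonucleotides: ATP or CTP supports it, whereas GTP, UTP and surplus IP6 mainly improve survival. Her mix would therefore understate the copyable fraction.

It follows that she should include 6.7 mM neutralized ATP or CTP alongside 40 µM IP6, and rank buffers by long DNA per input RNA. Because the evidence covers one buffer system, she should also run a ribonucleotide-free tube.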